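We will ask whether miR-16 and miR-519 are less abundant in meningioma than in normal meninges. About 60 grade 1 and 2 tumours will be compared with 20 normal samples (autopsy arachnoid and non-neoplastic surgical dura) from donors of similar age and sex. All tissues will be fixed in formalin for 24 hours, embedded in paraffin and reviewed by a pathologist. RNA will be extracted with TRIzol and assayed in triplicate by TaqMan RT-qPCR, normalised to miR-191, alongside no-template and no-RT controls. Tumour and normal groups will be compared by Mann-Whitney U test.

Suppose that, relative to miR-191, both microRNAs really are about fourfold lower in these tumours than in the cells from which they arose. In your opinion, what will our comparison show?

A bulk tumour-versus-normal comparison works best in tissues such as liver, where the normal sample consists largely of the cell type that became the tumour. Your controls lack that property. Meningiomas are dense masses of cells resembling arachnoid cap cells, which normally occur in small, scattered clusters. Dura is mainly collagen with fibroblasts and vessels, while stripped arachnoid contains barrier and trabecular cells, vessels and sometimes adherent brain. Pathology review confirms that the tissue is normal but does not enrich the relevant cells. Since other cells probably supply most of the control RNA, and microRNA ratios can easily differ fourfold between cell types, this could erase, exaggerate or reverse your effect.

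Blood adds to the problem. Red cells are rich in miR-16, and trapped blood contributes disproportionately to a sparsely cellular membrane. That could make the tumours look low in miR-16 without any change in the neoplastic cells. Normalising to miR-191 corrects for input, but not for cell composition.

TRIzol was also developed for unfixed material, so you need dewaxing and proteinase K digestion to release crosslinked RNA efficiently. This is a smaller concern because microRNAs survive fixation fairly well, although scarce miR-519 could approach the detection limit in low-yield controls.

I would therefore not expect your comparison to recover the true fourfold reduction reliably. It will measure tumour against mixed meningeal tissue. miR-16 may well appear lower, partly for the wrong reason, while the result for miR-519 cannot be predicted without knowing its level in those other cells. Even a small P value would not establish loss from the cell of origin. I would microdissect cap cell clusters from arachnoid granulations as the reference, analyse dura and arachnoid separately, and check blood content with miR-451a. In situ hybridisation would provide a useful check on which cells carry the signal.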